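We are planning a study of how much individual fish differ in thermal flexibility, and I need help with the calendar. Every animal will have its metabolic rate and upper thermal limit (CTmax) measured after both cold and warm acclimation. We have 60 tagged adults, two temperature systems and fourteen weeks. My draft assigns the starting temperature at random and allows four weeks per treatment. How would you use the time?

I would start all the experimental fish cold, test them, and then give them about four weeks warm. Keep a few controls at constant temperature to reveal time and retesting effects.

The reason is that a warm period with its CTmax trial can still show a month into the cold, adding around a degree to CTmax and depressing metabolism. The reverse does not seem to happen. Under your draft, warm starters could look less flexible in tolerance and more flexible in metabolism purely through their assignment. Averaging would leave half that bias.

If you need both orders, spend your spare weeks on the warm-to-cold leg. Allow six to eight, and look for a plateau in extra fish with the same history, testing different ones each time. Always measure metabolism before CTmax. Afterwards, contrast the orders at each temperature. If they differ only in the cold, take the mean response from the first round and rank individuals within their order.

These precautions are reasoned from one species and remain untested, so keep the checks.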